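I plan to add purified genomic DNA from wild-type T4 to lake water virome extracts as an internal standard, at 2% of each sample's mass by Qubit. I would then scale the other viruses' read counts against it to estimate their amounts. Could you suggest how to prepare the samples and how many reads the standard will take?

In Qubit-balanced phage pools, T4's sugar-modified DNA draws about two to three and a half times its intended share after single-stranded ligation, yet almost disappears after multiple displacement amplification. Choose ligation, and take 4–7% as your starting expectation for lake extracts. Scaling against an overrepresented standard would understate every other virus.

RNase-treat and clean T4 and lambda DNA, then divide T4's NanoDrop-to-Qubit ratio by lambda's. Multiply the spike's Qubit mass by that factor as a first correction, possibly off twofold. Spike in lambda too, and calibrate T4 against it before reporting amounts.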